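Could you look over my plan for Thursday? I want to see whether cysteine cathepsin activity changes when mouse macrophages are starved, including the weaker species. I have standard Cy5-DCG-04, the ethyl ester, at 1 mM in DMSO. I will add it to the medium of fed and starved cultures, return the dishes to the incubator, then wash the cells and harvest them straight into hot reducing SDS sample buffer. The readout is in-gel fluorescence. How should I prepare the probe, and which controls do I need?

Dilute the stock directly into medium and use it as supplied.

Probe preparation becomes a concern when scarce proteases are labelled in a detergent extract. There the ester may persist and tag many unrelated proteins, so converting it to the free acid with NaOH beforehand can help. Your labelling happens in living macrophages, and hot SDS stops it at harvest. The ester helps the probe enter cells, where esterases remove it. Hydrolysing it in advance would give up that help.

Start with a short pilot to choose a probe concentration and time that give clear bands while leaving the cells healthy. For both fed and starved cultures, pretreat a matching dish with a cell-permeable inhibitor such as E-64d. Include a dish without probe, and keep DMSO equal throughout.

Wash and harvest as planned, load equal protein, and scan below saturation. Quantify only the bands that the inhibitor suppresses, across independent cultures. Starvation can also alter probe uptake, so bear that in mind before attributing a change entirely to enzyme activity.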